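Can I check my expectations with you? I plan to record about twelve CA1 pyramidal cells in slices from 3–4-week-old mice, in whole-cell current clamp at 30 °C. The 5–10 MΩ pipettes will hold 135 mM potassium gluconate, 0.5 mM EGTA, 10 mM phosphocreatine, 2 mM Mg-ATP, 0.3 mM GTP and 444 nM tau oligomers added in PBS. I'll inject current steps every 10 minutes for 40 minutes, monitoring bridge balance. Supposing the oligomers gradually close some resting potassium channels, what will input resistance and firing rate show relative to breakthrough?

Let's follow the tau from pipette to readout. Some may stick to the glass or to a filter, so we add it after filtering. The rest diffuses through a narrow tip, and large oligomers should take roughly minutes to tens of minutes to build up, reaching the soma before the dendrites. Losses would delay or shrink the effect without reversing it, and breakthrough gives us a nearly tau-free baseline.

PBS and pipette solution go in too, while cytoplasmic constituents wash out. Could that mimic tau? With a vehicle fraction of a few percent, we add only a few millimolar sodium and chloride. Fairly fine tips, ATP, GTP and phosphocreatine all limit rundown, and much of the small-ion exchange happens early. We might see resistance drift by roughly 10 to 20%, which could obscure a slight effect but would hardly cancel substantial channel closure. Interleaved vehicle cells would measure that share. I'm assuming the full recipe includes the usual HEPES and a few millimolar chloride, for stable pH and electrode potential.

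Finally, we turn current into voltage. Oligomers could clog the tip and add series resistance that looks like input resistance. An uncorrected 10 MΩ would be about 7% in a 150 MΩ cell, but we're monitoring the bridge and can correct it.

So, if resting potassium channels close, we expect input resistance to rise progressively above its breakthrough value, with more spikes for the same current step and a lower rheobase. For illustration, losing a fifth of total resting conductance raises resistance by 25%. The cell should also depolarise by a few millivolts, further helping firing, and if we hold the starting voltage constant, the higher resistance should still increase firing. The change should be clearest at 30 to 40 minutes, on small and moderate steps.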